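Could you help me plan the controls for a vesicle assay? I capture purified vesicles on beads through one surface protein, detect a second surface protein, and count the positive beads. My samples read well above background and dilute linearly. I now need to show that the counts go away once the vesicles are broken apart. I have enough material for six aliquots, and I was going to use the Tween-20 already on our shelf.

Build the control around prolonged sonication alone. Concentrated Tween-20 can push counts up to around threefold, most likely because it multiplies the membrane pieces that have both of your proteins.

Leave one aliquot untreated, and sonicate four for 5, 10, 20 and 30 minutes with cooling. Measure equal amounts with a blank, then divide each blank-subtracted result by the blank-subtracted untreated result. Use the first time at which that ratio flattens near zero. I would expect about 20 minutes, but this is not established across marker pairs, so confirm your choice with the sixth aliquot.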